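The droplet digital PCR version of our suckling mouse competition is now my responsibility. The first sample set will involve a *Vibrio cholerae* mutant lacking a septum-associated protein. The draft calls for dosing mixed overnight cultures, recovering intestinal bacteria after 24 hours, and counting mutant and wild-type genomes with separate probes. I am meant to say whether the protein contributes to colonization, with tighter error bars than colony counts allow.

A quick run could give me a very precise index near 1 and lead me to dismiss a protein that matters. In infant mice, a *V. cholerae* shape mutant can hold almost level from a stationary-phase dose while ending up around 50-fold behind from an exponential-phase dose. That difference arises in the animal, before I extract any DNA, so better counting will not recover it. I have to exclude it for this mutant through the dosing design.

I need a second group of pups. I will grow each strain separately in LB at 37°C, diluting cultures at OD600 0.2 to 0.3 by 1:100 and overnight cultures by 1:1,000. Each phase gets its own 1:1 mixture, given at 50 μl per pup, and its own input sample for PCR.

For every pup, I will divide the recovered ratio of mutant to wild-type copies by the corresponding input ratio. Then I will report geometric means and compare phases with a Mann-Whitney U test. Today I will revise the animal request to cover both groups.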